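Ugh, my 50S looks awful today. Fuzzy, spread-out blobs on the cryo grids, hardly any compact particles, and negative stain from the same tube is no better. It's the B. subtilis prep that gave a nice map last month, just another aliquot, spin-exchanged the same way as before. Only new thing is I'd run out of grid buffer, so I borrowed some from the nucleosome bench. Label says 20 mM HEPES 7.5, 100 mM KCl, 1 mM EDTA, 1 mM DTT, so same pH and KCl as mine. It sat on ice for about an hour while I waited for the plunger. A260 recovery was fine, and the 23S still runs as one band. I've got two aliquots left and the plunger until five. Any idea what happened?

The borrowed buffer is almost certainly the culprit. It has 1 mM EDTA and no magnesium, so the spin exchange and the hour on ice would have stripped out the Mg that holds the rRNA folded. The 50S then loosens and can shed proteins and 5S. The RNA is still there and uncut, which explains your normal A260 and 23S band, and the bad stain puts the damage before freezing.

Make fresh buffer to last month's recipe. If that isn't handy, use 20 mM HEPES-KOH pH 7.5, 100 mM KCl, 10 mM magnesium acetate and 1 mM DTT. If you're short of stocks, add 11 µL of 1 M magnesium acetate or chloride per mL of the borrowed buffer, which leaves about 10 mM free, and check the pH.

Thaw one aliquot and exchange it in a new concentrator rinsed with that buffer. Stain a little at roughly 20 to 50 nM while the plunger cools, making sure the dilution buffer has magnesium too. If you see compact particles with the familiar crown views, freeze at last month's concentration and blot settings. Allow about an hour and a half from thaw to grids, so try to start by three.

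If that aliquot also looks bad, stain a few microlitres saved from before the exchange. Good particles there point to the exchange or buffer, so use a desalting spin column with fresh buffer, or simply dilute if the stock is concentrated and has little sucrose or glycerol. Bad particles there point to storage or thawing, and I'd keep the last aliquot frozen until you've checked this one on a sucrose gradient.

I wouldn't spend today's slot on the damaged tube. You can restore 10 to 20 mM free Mg, warm it to 37 °C for 15 to 30 minutes and stain it later, but EDTA-unfolded 50S often doesn't refold properly, so I wouldn't trust it for a structure.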